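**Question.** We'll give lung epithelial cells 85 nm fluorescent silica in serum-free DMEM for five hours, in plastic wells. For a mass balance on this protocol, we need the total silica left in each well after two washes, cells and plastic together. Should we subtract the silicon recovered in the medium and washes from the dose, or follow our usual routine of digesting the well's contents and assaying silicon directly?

**Best answer.** Particles that can stick together raise the possibility of mistaking many for one. Without serum, silica can indeed form micrometre-sized agglomerates on cells, which ruin STED counts by saturating detectors and defeating segmentation.

That error requires a measurement that counts objects, though, and you want total mass. A thousand particles contain the same silicon whether scattered or heaped. Any extra material retained through sticking belongs in your balance anyway.

Keep your medium and use the direct digest, since subtraction accumulates errors from several measurements. Dissolve the contents completely, run your ordinary blanks and standards, and report silica mass per well.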